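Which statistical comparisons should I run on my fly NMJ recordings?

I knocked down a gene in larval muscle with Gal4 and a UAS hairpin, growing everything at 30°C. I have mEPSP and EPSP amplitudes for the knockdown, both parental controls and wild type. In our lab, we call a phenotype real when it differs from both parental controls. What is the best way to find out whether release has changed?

Best answer: Drop the two-control rule here, because your parental controls are probably different baselines. At 30°C, muscle Gal4 alone can take roughly 35–40% off mini amplitude, and the nerve compensates by releasing around 50% more quanta. If your knockdown prevents that response, its quantal content may match the driverless parent's, and your rule would reject a real hit.

First, make sure all genotypes grew up together and that your driver control is heterozygous and carries a neutral hairpin. For future crosses, use 25°C if knockdown is adequate, but keep that control, since the offset can persist.

Next, work out mean EPSP divided by mean mEPSP for every junction. That is its quantal content. Run driver against wild type to see your offset, then knockdown against driver as your main test. Run hairpin-only against wild type to catch leak or insertion effects.

Now express the knockdown's mini size (m) and quantal content (q) as ratios to the driver control. With smaller minis, complete compensation gives q ≈ 1/m and an unchanged EPSP. If m were 0.8, for instance, you would expect q near 1.25. A q between 1 and 1.25 would be partial, and 1 or less would mean nothing extra. If minis match the driver while quantal content slides toward wild type, you could have either lost compensation or lower basal release.

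Finally, redo any apparent failure at 25°C, with all controls, and verify knockdown because Gal4 is weaker there. Warm larvae with impaired receptors can fail to compensate even when no homeostasis gene was targeted. Before claiming one, show that a similar receptor impairment is compensated in your hands. Check input resistance and bouton counts too, as heat can lower both.

These rough sizes rest on limited evidence that doesn't cover RNAi, so trust your own controls at each temperature.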